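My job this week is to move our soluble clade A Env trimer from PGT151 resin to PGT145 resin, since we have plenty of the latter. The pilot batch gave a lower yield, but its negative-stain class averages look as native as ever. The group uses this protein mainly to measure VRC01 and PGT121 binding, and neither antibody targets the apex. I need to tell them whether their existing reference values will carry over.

I should remeasure both antibodies before reusing those values. A column selects whole molecules, distant glycans included, so native-looking PGT145 material may bind less VRC01 and PGT121. That direction comes from one genotype and needs checking in ours.

I will split one harvest across PGT145, PGT151 and the less selective 2G12, apply identical size exclusion, and compare all major epitope clusters by SPR at matched capture levels. I won't normalize to any supposedly constant epitope. We will use whichever column preserves the two sites we need.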